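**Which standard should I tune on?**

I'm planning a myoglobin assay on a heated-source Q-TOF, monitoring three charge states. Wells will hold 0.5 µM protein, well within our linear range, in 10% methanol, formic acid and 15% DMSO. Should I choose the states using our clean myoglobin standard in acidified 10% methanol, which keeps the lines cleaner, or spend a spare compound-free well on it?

**Best answer**

Detector saturation, the common reason to fuss over peak choice, isn't an issue within your linear range.

Your two candidates differ in composition, though. A standard only tells you where to look if it spreads its ions as the samples do, and a cosolvent can change that spread. The clean standard could point you to about 19+ when the wells peak nearer 17+, so every well would seem needlessly weak.

Use the spare well. At 15%, DMSO can remove two or three charges even from protein that acid has already unfolded, and low volatility is no promise of a gain. Other labs' findings vary, so let your own spectrum decide. Acquire the entire envelope at the assay's source settings and keep the strongest run of three adjacent states. Calculate m/z = M/z + 1.007 with the heme-free mass, about 16,951 Da, and check that the tallest peak falls inside your selection.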